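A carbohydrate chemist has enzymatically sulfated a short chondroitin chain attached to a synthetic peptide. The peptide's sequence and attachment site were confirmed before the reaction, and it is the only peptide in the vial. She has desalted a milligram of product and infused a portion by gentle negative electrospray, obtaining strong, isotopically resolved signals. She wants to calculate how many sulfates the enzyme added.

Negative mode is a handicap when unknown peptides need sequencing. In that case, gentle positive mode can provide both identity and sulfate count, since source loss appears limited. Here the peptide is already established, so her negative spectrum serves well.

Each charge arises by removing a proton. An ion with z negative charges therefore has neutral mass M = z × (m/z + 1.0073), using its monoisotopic peak. Each sulfation adds 79.9568 Da, so the number added is (M − starting glycopeptide mass)/79.9568. She should apply this to intact ions after accounting for adducts, because fragments can shed sulfate.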